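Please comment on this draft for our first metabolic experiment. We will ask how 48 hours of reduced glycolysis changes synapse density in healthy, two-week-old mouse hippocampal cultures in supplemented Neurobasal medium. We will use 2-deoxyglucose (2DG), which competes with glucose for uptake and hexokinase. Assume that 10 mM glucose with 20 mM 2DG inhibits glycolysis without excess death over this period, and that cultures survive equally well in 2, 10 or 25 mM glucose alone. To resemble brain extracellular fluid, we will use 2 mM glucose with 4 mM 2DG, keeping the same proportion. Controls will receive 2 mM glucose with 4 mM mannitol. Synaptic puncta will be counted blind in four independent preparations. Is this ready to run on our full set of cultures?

The draft joins two reassuring facts: the cultures tolerate 2 mM glucose, and they tolerate a twofold excess of 2DG at 10 mM glucose. I need to work out whether those together make the new mixture safe.

Osmolarity does not worry me, because mannitol matches the addition. Blind counting in four preparations is sensible, and low glucose alone is covered by the stated survival and the matched control. So the weight falls on keeping the same proportion.

For simple competition, the ratio sets the rate only when the transporter or enzyme is near saturation. Hexokinase has a high affinity for glucose, but I know that brain glucose transporters have half-saturation values in the millimolar range. If I take 3 mM for both sugars purely as an illustration, uptake is 10/33 of maximum in the tolerated mixture and 2/9 in the proposed one. That is about a quarter less glucose entering cells that are already inhibited, even though the percentage inhibition relative to their own control is smaller.

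Then I have to consider the 48 hours. A well holds a finite supply, and consuming 1 mM removes a tenth of the glucose at 10 mM but half of it at 2 mM. The brain replenishes its glucose from blood, whereas this dish does not. Depending on cell density and volume, supply could fall further while trapped 2DG phosphate continues to hinder glycolysis. Survival in 2 mM glucose alone does not show that there is enough reserve for that. Pyruvate and amino acids in the medium might cushion it, but I cannot assume they will.

I am confident that the ratio does not guarantee equivalence, though injury is only a risk. It matters because dying neurons lose puncta, which would look like synaptic regulation. I would hold back the full set and first run the exact mixture and its control for 48 hours in a few sister wells, checking neuronal survival with dendrite integrity, and lactate output. If glycolysis falls and neurons stay intact, I would proceed; otherwise I would adjust the 2DG dose first.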